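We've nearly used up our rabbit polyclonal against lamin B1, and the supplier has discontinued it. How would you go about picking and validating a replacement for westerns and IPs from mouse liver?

I'd choose a recombinant rabbit monoclonal, for consistent supply, with knockout validation and published mouse IP data. Get trial sizes of two, ideally including one against the same region as your old antibody, and reserve your remaining stock for comparison.

Blot them side by side on liver nuclear extract, starting at 1:1,000. Look for a band near 68 kDa that drops after Lmnb1 knockdown in a mouse line such as Hepa1-6, which also checks for lamin B2 cross-reactivity.

For IP, sonicate nuclei in RIPA, because lamins barely dissolve in mild buffers. Try 2 to 5 µg antibody per 500 µg extract alongside rabbit IgG, comparing input, unbound and eluate. A conformation-specific secondary avoids heavy-chain glare.

If neither immunoprecipitates well, use a polyclonal for IPs and stock up on one lot.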